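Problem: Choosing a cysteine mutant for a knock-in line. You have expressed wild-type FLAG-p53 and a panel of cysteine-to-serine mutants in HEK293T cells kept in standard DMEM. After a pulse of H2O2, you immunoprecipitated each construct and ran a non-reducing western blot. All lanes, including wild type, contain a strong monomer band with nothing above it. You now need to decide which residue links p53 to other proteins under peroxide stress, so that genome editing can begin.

Action: Postpone the choice until wild type shows complexes that a mutant could lose. Standard DMEM usually contains 4.5 g/L glucose, which can almost eliminate detectable peroxide-induced p53 disulfides. Grow the cells in 1 g/L glucose DMEM and repeat the pulse in that medium. Moving them into PBS just for treatment does not recover the signal. Evidence for this effect is limited and the adaptation time is unknown, so first test wild type in both media, overnight and for several days, with untreated controls. Then score the mutants for loss of reductant-sensitive upper bands.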